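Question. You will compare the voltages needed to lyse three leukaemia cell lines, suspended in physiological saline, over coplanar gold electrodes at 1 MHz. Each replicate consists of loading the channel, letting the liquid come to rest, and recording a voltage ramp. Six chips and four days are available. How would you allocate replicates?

Model answer. The cells can redistribute within a nonuniform field before they are scored. When an exposure displaces its subjects towards places where it is mild, every replicate shares the bias, and averaging cannot remove it.

Resting red cells under these conditions are pushed by negative dielectrophoresis onto the weak-field electrode centres, where they outlast voltages that lyse flowing cells. Leukaemia cells probably shelter too, which would inflate the thresholds and could confuse ease of escape with toughness. Check by watching for rows along the centres and comparing stopped with pumped samples.

Make each replicate a determination under continuous flow, starting at 1–2 mm/s. Work down from the highest voltage in 1 V steps, waiting several transit times and monitoring temperature. Record the lowest setting at which cells enter but neither emerge nor accumulate. Run all three lines on every chip, in random order across the days, at several speeds, and compare their thresholds at matched speed.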